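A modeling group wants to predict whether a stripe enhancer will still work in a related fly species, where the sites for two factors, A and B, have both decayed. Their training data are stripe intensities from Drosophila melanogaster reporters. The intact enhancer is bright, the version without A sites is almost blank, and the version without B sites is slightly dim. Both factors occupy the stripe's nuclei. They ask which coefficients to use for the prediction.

The prediction depends on why the A mutant is blank. Let x and y equal 1 when the A and B sites, respectively, are intact, and 0 otherwise. A bookkeeping description of intensity is

E = c + ax + by − ry(1 − x).

Here c is the drive from other sites, a and b are the sites' own contributions, and r is repression through B sites that operates only when A sites are absent. It follows that:

- The wild type gives c + a + b.
- The B mutant gives c + a.
- The A mutant gives c + b − r.
- The double mutant gives c.

Three measurements cannot fix four unknowns. Calling both factors activators silently sets r to zero and predicts a dead enhancer in the other species. Yet large c and large r fit equally well and predict a healthy stripe. Depleting A merely sets x to zero again. The procedure therefore has to supply the fourth measurement.

1. Build the double mutant, checking the edits against predicted and footprinted sites. A broadened stripe may signal damage to another repressor's site.

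2. Stain all four reporters together and normalize each stripe to a co-stained reference. Scaling to each embryo's maximum would erase the differences needed.

3. Calculate D1 = B mutant − wild type = −b, and D2 = double − A mutant = r − b. Then r = D2 − D1, c is the double's intensity, and a = B mutant − double.

4. Read a near-zero or slightly negative D1 with a clearly positive D2 as counter-repression. Two positive values indicate ordinary repression opposing activation. No rescue leaves A plausibly activating, or countering an untested repressor. Distrust a small b, which can vary with the fragment.

5. Check directness by misexpressing B ventrally with each reporter. Compare exposed-minus-unexposed stripe peaks with controls by a rank test, using about 10 to 25 embryos per group. Repression should require intact B sites and missing A sites.

These coefficients describe sequences and establish neither protein identity nor mechanism. Other sites may also have diverged, so check the prediction with a reporter of the second species' enhancer.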